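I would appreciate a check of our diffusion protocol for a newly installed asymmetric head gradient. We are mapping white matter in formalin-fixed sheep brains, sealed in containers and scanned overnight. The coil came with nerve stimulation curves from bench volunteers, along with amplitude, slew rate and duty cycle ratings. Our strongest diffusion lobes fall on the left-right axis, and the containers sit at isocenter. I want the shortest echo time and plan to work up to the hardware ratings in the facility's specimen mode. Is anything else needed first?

Your plan is sound. Bench stimulation curves become a concern when living people go into an asymmetric head coil. The left-right axis can stimulate the face at much lower amplitudes than the bench suggests, particularly if participants are younger or lie deeper than the bench volunteers did. That calls for direct scanner measurements with imaged head positions. Your brains are fixed and have no excitable nerves, so the hardware ratings are the right constraints.

1. Choose your b-value, allowing for the slower diffusion in fixed tissue.
2. Use the shortest lobes that reach it within the amplitude and slew ratings, on whichever axes you need.
3. Set the repetition time so that the full overnight run respects the duty cycle and cooling limits.
4. Let the specimens reach room temperature and secure them against vibration.
5. Run a short pilot to check signal, eddy current distortion and temperature drift.

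Keep the containers at isocenter, label the protocol for specimens only, and return the scanner to its normal mode afterward.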